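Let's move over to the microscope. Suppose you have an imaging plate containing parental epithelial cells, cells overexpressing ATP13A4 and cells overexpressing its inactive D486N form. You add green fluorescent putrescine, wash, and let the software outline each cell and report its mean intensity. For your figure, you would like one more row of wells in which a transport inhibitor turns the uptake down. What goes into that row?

The brightness in each outline comes from probe that, we think, is first endocytosed and then pumped into the cytosol. A drug could dim the cell by acting at either stage, and the early stage may differ between cell types.

That might explain an awkward property of benzyl viologen, the inhibitor most of you would pick. It can cut native uptake in one line and do nothing to uptake from overexpressed ATP13A4 in another. The explanation is unproven, but the danger is the same with a camera as with a cytometer. You see two equally bright rows and wrongly dismiss your transporter.

So give that row a competing substrate, methylglyoxal bis(guanylhydrazone), known as MGBG. Apply 10 µM for half an hour, then add 1 µM BODIPY-putrescine for two hours. Wash, image at fixed settings and subtract background. Ask whether the wild-type cells have moved toward the mutant cells, and include a viability stain, because overexpressers are unusually sensitive to MGBG. Our knowledge here comes from overexpression in one cell background, so put both drugs on your first plate.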